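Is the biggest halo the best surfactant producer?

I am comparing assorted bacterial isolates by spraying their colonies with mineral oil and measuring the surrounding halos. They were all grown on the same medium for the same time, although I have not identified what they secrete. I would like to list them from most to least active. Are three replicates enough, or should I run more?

Three independent cultures are a reasonable start, and your extra effort is better spent on a drop-spreading assay. Different surfactants move across agar to different extents. One that stays close to the cells gets underrated by its halo, and more replicates simply repeat that bias. It is unclear how common this is, so check your whole set.

Grow two matching sets of plates and use one for halos. Scrape each colony from the unsprayed set into 500 µL of sterile water, vortex for 10 seconds, and place 20 µL on flat Parafilm. Photograph it after a minute and measure across the drop. Run water as the negative control and 1% SDS as the positive. More active extracts spread wider.

Make one list per assay, allowing ties within replicate error. A narrow halo with a wide drop points to surfactant held at the colony. A wide halo with a beaded drop suggests that it has moved into the agar or is too dilute in the extract. Repeat those cases and show both numbers instead of an average.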